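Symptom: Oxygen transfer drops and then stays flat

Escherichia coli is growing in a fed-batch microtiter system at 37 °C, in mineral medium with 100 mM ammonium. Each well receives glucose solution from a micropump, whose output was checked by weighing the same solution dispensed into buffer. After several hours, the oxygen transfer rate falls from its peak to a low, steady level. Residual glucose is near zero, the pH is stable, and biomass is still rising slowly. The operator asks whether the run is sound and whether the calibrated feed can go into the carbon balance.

Likely cause: The culture has finished its batch phase and is now glucose limited, as intended.

What to rule out: A calibration in buffer can mislead when glucose comes from crystals embedded in standard silicone release plates. In those plates, ammonium roughly halves measurable delivery, possibly through a reaction with concentrated glucose inside the matrix. Here the glucose arrives by pump. There is no release matrix, and ammonium in the well does not change the volume dispensed. The existing calibration therefore applies.

Action: Convert the weighed output to volumetric flow using the feed solution's density. Calculate the glucose fed as flow × feed concentration × feeding time. Add any glucose present at inoculation and subtract what remains at harvest to obtain consumption. Enter that value in the carbon balance, with no ammonium factor or burst term.

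Confirmation: Near-zero residual glucose and a low oxygen transfer plateau are the usual signs that cells are consuming sugar as fast as it arrives. Both are present, so let the run continue.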